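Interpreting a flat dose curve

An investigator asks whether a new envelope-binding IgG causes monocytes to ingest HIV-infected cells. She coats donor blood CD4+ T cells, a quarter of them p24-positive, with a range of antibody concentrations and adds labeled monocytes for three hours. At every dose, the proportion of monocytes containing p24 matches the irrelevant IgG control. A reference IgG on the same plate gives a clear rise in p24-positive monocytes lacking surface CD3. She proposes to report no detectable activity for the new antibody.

A flat curve can mislead when the effector cannot engulf the target at all. This concern arises with CEM-NKr cells, which are larger than monocytes and can leave active antibodies at background. Size is the probable cause, although the evidence is thin and laboratories differ. Anyone using such a line should check it directly against primary cells.

This investigator's targets came from donor blood. Primary CD4+ T cells are small enough to be engulfed, and her infected fraction lies within the adequate range of 10–40%. The reference antibody also confirms that these monocytes could ingest these targets in the time allowed. She therefore has no reason to change the target cells.

The ordinary analysis applies. She sets the p24 gate on wells without antibody and, at each dose, subtracts the percentage of positive monocytes with irrelevant IgG from the percentage with the new IgG. Differences within replicate variation support her conclusion. She should report no detectable phagocytic activity, stating the concentrations, virus strain, effectors and incubation time used.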